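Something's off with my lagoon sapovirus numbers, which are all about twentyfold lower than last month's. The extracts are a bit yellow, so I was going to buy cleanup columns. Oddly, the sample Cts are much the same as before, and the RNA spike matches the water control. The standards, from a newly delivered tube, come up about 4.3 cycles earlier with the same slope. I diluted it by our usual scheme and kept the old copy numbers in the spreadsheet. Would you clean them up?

No, skip the columns. The drop comes from your standard curve: 4.3 cycles is almost exactly twentyfold at normal efficiency. The new standards contain about twenty times more template than the old ones but carry the same copy numbers in the spreadsheet, so unchanged sample Cts read twentyfold lower. Your RNA spike shows no inhibition, and a little yellow colour is no reason to risk losing RNA in a cleanup.

What remains is to find out which standard has the wrong value.

- Most likely, the new tube was supplied at a different concentration. Compare both certificates, including units, and recalculate the copies per reaction through your dilution scheme.
- The resuspension or first dilution may have differed. Using 50 µL instead of 1 mL, or missing a 1:20 step, would do it exactly. Check the bench notes and make a fresh series.
- The old standard may have degraded or been lost to the tube walls, in which case your earlier results were too high. Look for standard Cts creeping later over previous runs.

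If the paperwork explains it, enter the correct copy numbers and recalculate this month's results from the existing Cts. There's no need to extract again, and the values should land close to last month's.

If it doesn't, run fresh dilutions of both tubes on one plate with a few of last month's extracts, using the same threshold. That confirms the offset, but deciding which tube is right takes an independent measurement. Digital PCR is best, or use a Qubit if the stock is concentrated enough. Also check that both are the same kind of material, since DNA standards bypass reverse transcription and can come up earlier than RNA at equal copy number. Hold off reporting until that's settled.

For future deliveries, overlap old and new lots on one plate, store single-use aliquots in low-bind tubes and chart the curve intercept, which reveals shifts that slope and R² miss.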